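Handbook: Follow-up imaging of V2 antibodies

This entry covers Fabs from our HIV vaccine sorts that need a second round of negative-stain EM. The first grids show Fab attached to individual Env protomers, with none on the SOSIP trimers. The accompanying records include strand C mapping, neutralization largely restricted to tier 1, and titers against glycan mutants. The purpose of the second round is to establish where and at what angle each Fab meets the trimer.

1. Switch to an N156Q trimer if neutralization improves without N156, keeping N160 and all other stabilization. Such Fabs may need occluded-open Env, with protomers parted but still assembled. Repeating the closed antigen can leave the epitope hidden and falsely suggest trimer destruction. Skip this for antibodies that require N156.

2. Dock the Fab-protomer reconstruction into closed and occluded-open models. Obstruction only in the former supports the switch.

3. Verify PGT145 binding before affinity purification, because some N156 mutants lose it. Consider 2G12 instead if it binds, and finish with size exclusion.

4. Examine the mutant alone by EM first. Non-native particles can increase, so require intact trimers and note any spontaneous opening.

5. Initially, incubate 36 µg of Fab with 10 µg of trimer in 100 µL at 22°C overnight. Dilute, preserve complexes with 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.

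6. Compare the map with both models and the protomer reconstruction to confirm the conformation, epitope and angle.

7. Include the parent with Fab, since evidence for the glycan's role is limited. If the mutant stays bare, repeat from step 3 with N156Q in another strain.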